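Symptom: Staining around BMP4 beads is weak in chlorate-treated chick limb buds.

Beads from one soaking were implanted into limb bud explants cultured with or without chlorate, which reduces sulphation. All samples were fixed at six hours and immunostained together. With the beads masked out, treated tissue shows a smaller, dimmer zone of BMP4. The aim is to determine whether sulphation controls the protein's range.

Explanation: A stained zone is the product of what the bead supplied over time and how the tissue moved, retained and cleared it. Tissue can also drain the bead or destabilise its protein. Wide early spread followed by source depletion can therefore resemble poor spread.

Check: Remove the masks and measure a narrow strip just inside each bead's boundary, using one unsaturated exposure throughout. Subtract the corresponding blank-bead reading.

Remedy: Repeat with parallel fixations at one, two, four and six hours. Test bead intensity against treatment and time, and inspect the confidence intervals. Profile the tissue in background-subtracted 10 µm rings, scaled to one common reference. Attribute differences in area or slope to the tissue only while bead intensities still agree. Report later bead loss separately.

Avoid: Dividing by the remaining bead signal is an unvalidated correction that ignores earlier supply. A depleted endpoint alone cannot distinguish source effects from tissue effects.

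Limits: Support for this precaution comes from Fgf8 in mouse forebrain. Your bead readings will show whether it matters for BMP4.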